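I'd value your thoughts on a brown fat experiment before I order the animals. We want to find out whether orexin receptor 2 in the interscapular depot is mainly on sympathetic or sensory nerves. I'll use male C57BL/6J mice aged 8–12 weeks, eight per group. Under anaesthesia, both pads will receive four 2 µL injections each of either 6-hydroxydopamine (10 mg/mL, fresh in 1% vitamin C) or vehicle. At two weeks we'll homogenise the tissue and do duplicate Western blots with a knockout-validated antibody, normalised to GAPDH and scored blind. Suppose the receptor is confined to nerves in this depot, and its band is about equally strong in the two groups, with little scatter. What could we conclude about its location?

Let's follow the receptor from nerve to band. It starts on sympathetic fibres, sensory fibres or both, since we've excluded adipocytes and other cells. The 6-hydroxydopamine enters through the noradrenaline transporter, destroying sympathetic terminals while largely sparing sensory fibres. Over two weeks, the debris and its receptor should be cleared, so we're unlikely to be blotting dead terminals.

What gets left behind? We keep any sympathetic fibres the injections missed, the more resistant axon trunks and some early regrowth. If the receptor were mainly sympathetic, those would have to preserve nearly all of it to give us equal bands. We're delivering 80 µg per pad, fresh, protected from oxidation and spread over four sites, so a substantial lesion is likely. Even a partial one would show: if 80% of the receptor were sympathetic and we removed 60% of that, the band would roughly halve. Outright failure, or receptor sitting mostly in spared trunks, is less likely, though this blot alone can't exclude either.

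Next we homogenise, losing all anatomical information, and divide by GAPDH, which comes mostly from adipocytes. Denervation can change the pad's protein content and metabolism, so our denominator could move. To hide a real loss, though, that shift would have to cancel it closely and consistently across animals, which would be quite a coincidence. A total-protein stain and protein yield per pad would let us check.

We would therefore read equal bands as evidence that most of the receptor is not on sympathetic terminals and, given its confinement to nerves, is probably on sensory fibres. A small sympathetic share remains possible. Before reporting that, we should blot the same lysates for tyrosine hydroxylase to confirm the lesion, and CGRP to confirm sensory sparing. The sensory assignment is by elimination, so co-staining with CGRP or a sensory denervation group would make it direct.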